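Dear colleague,

The first-born neurons of the mouse cortex stay almost entirely dark after a small tracer injection into pathways leading to the lower brain. Anyone who calls all dark cells forebrain-projecting puts that cohort in a class without evidence, and can get the order of development backwards.

Heart researchers meet something similar. Days after an infarct, most fibroblasts containing the activation protein αSMA still show no signal from its fluorescent reporter, which probably trails the protein. Sorting the dark cells as inactive blurs the comparison. Each tool reaches fewer cells than its description promises, which brings me to your project.

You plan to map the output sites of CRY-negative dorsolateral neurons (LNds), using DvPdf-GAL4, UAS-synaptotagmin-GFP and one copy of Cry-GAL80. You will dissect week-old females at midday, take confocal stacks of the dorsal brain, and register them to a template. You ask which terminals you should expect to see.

Your map identifies cells by elimination, and elimination is only as good as its reach. Whatever is overlooked gets the name of the leftover class. Your GAL80 does the job of the tracer or reporter, except that its misses will glow. You would draw their terminals as LND outputs and pursue the wrong partners. Nor should you count on waiting, as one can in the heart, since the trouble here is probably too little GAL80 relative to GAL4.

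Expect fibres from the fifth small ventrolateral neuron and the CRY-positive LNd to vanish. Expect the dorsal projection of the four PDF-positive small ventrolateral neurons to persist, even though those cells contain CRY. The CRY-negative LNds appear to stay labelled too, though that is less well documented. Please co-stain for PDF and image siblings without GAL80 alongside, scoring fibres as well as cell bodies. For a clean map, add Pdf-GAL80, which represses this driver in PDF neurons, and image again before tracing.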